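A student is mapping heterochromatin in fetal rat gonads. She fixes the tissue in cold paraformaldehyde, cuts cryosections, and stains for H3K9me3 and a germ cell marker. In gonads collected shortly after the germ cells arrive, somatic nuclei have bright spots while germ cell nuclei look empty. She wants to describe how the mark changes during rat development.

**1. Do the bright somatic nuclei prove that the germ cells lack H3K9me3?**

No. They show that staining works in somatic cells. In routinely fixed E11.5 mouse sections, germ cells can look negative beside well-stained neighbours while still carrying the mark. Rat germ cells might behave similarly.

**2. What should she change first?**

She should fix more, although overfixation is the tempting explanation. After washing thawed sections in PBS, she should post-fix for 30 minutes at 37 °C, reasonably in 4% paraformaldehyde, then rinse, block and stain. An adjacent slide given ten minutes at room temperature will help reveal whether the signal depends on fixation. Antigen retrieval is not a dependable substitute. Because these conditions come from mouse, she must compare preparations before adopting one.

**3. When may she report a loss?**

She may do so only if the mark is missing from both post-fixed sections and drying-down nuclear spreads of fresh gonads. She should image both cell types with identical settings and compare mean intensities across whole nuclei and within DAPI-dense regions.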